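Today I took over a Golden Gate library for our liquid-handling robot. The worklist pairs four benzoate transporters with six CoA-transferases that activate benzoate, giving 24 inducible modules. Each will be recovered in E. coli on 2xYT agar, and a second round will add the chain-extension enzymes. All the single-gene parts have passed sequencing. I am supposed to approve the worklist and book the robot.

Every first-round product can import and activate benzoate, yet none can get the CoA back. Omitting inducer and benzoate may not protect these intermediates, because expression leaks and yeast extract probably supplies trace substrate. Dead-end benzoyl-CoA could exhaust the small CoA pool, leaving the robot to pick broken modules.

I will rewrite the worklist so that the destination vector already expresses our thiolase and dehydrogenase, after checking that the host provides their cosubstrates. They make more easily hydrolyzed thioesters, and even sluggish turnover may keep pace with so little input. I expect these bigger assemblies to be easier to recover.

Finished modules will get a thioester formation assay. I will also check uptake through growth across a benzoate series, induced and uninduced, beside a control lacking the transporter.

The mechanism is unproven, and I have no success rate from which to set picking depth. I will use a few spare wells to compare recovery of the original design on rich and defined agar.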